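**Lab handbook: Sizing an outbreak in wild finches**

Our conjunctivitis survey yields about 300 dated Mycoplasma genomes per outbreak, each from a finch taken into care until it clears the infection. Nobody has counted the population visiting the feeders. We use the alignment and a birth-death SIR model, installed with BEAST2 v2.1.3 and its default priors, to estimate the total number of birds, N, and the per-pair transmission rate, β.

Cross-check N and β by approximate Bayesian computation with a tree-shape kernel, which tends to recover them better. Even converged BEAST2 runs can inflate N roughly fivefold and shrink β roughly tenfold.

1. Build a rooted, dated, bifurcating maximum-likelihood tree as the target.
2. Simulate ten trees per proposal, randomly pruned to its tip count so sizes match.
3. Ladderize all trees and divide branch lengths by each tree's mean, making shapes comparable.
4. Measure similarity K by summing Δ = 0.35·exp(−d²/2)(1 + Δleft)(1 + Δright) over between-tree pairs of internal nodes. Here d² sums squared differences in child branch lengths. Tips and mismatched child configurations score zero.
5. Average K(A,B)/√[K(A,A)K(B,B)] into k, so lucky trees cannot trap the chain.
6. Using uniform priors and symmetric proposals, accept with probability min(1, exp[2(k_new − k_old)/τ]). Run 10,000 steps t, with τ = 0.01 + 0.01·exp(−0.0025t) to tighten matching gradually.
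7. Retain BEAST2's removal and sampling rates, which are usually more accurate.
8. Test both pipelines on simulated alignments like ours, because labs' findings are mixed.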